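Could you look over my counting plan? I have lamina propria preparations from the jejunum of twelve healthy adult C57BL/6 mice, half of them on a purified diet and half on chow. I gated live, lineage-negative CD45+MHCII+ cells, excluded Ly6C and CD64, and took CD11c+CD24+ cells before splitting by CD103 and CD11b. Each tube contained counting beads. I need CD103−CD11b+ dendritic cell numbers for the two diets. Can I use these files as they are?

Yes, you can. This gate becomes unreliable in the colon, where about 30% of it is CD14+ and consists of CD26+ dendritic cells mixed with CD26− macrophages that escape CD64 exclusion. There you would need CD14 and CD26 together, since dropping every CD14+ event also loses dendritic cells. Your preparations are from jejunum, and both CD14+ subsets are essentially absent from the small intestine at steady state. Standard gates are adequate.

I would proceed as follows:

1. Check compensation, singlet selection and viability, and apply consistent gates to both diet groups.
2. Calculate cells per tube as CD103−CD11b+ events divided by bead events, multiplied by the number of beads added.
3. Scale up for the portion of the digest you stained, and normalise to tissue length or weight in the same way throughout.
4. Compare the diets with each mouse as one replicate, showing the individual values.

Report the results as recovered CD103−CD11b+ dendritic cells. You have no need to restain or to deduct anything from the counts.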